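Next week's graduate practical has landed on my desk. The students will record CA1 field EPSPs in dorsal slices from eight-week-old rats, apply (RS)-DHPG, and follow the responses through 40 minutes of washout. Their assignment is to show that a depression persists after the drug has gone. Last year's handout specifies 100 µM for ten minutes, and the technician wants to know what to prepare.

The standard choice is 100 µM, whose weakness is that it gives only about half the possible long-term depression. That matters when someone wants the maximum, or compares capacity between groups, and then I would use about 1 mM and check the dorsal plateau at 3 mM. These students only have to show that depression outlasts the drug, so a reliable, submaximal effect does the job. I'll keep the handout as written and request 100 µM, about 0.37 mg per 20 ml of saline, for ten-minute applications.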